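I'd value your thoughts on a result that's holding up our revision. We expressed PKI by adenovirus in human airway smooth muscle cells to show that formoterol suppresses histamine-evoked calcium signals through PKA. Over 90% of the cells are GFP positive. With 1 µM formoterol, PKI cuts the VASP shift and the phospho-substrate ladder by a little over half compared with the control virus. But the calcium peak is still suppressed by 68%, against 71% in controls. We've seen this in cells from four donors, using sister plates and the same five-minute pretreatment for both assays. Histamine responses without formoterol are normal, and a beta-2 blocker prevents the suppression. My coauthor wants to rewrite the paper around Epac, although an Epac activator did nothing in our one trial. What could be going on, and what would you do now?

My best bet is that the response is still PKA mediated and you have incomplete inhibition of a response with a large reserve. Formoterol at 1 µM is far above what these cells need, and nearly half of your phosphorylation signal survives PKI. The blots sum PKA activity across the cell, whereas calcium suppression may need only one small pool, so they can fall while suppression stays maximal. I wouldn't rewrite around Epac on this evidence.

The deciding experiment is a formoterol concentration-response curve, from about 10 pM to 1 µM, with PKI and control virus, ideally expressing inactive PKI. Keep the five-minute pretreatment, use a submaximal histamine concentration, and run VASP on sister plates. PKI can shift a curve or lower its maximum, so report both IC50 and maximum. Given your result at 1 µM, I'd expect a rightward shift, with less suppression at low doses. Find the informative range in one donor, then repeat three or four concentrations in the others. Also plot calcium suppression against VASP shift. If both viruses fall on one saturating curve, you have a persuasive figure that explains your current result to the reviewers. Separate curves wouldn't exclude PKA, since VASP may report a different pool.

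The next possibility is too little PKI in many cells, or at the relevant site, since GFP positivity says little about dose. If you have single-cell calcium recordings, sort the responses by GFP brightness, which you may be able to do today. Less suppression in the brightest cells would argue for more virus or longer expression, with the control virus matched. Aim to nearly abolish the VASP shift at your chosen formoterol dose. If you can't, add Rp-8-Br-cAMPS or knock down the PKA catalytic alpha and beta subunits. Avoid H89 here because it also antagonizes beta receptors.

A PKA-independent component becomes credible if suppression persists at low formoterol with phosphorylation essentially gone. At that point, compare the PKA-selective activator 6-Bnz-cAMP with the cell-permeable Epac activator 8-pCPT-2'-O-Me-cAMP-AM, confirming Rap1 activation, as your single negative trial doesn't exclude Epac. I'd want Epac knockdown to blunt the formoterol effect before changing the paper's conclusion.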